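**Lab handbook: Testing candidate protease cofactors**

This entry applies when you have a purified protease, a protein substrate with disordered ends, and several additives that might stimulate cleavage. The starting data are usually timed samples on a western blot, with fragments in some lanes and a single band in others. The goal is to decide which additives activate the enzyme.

Calling the single-band lanes negative could discard real activators, because substrate missing a short tail peptide can look intact on a blot.

1. Put one dye at the tip of the preferentially cut tail, so any clip there removes it. If unsure, label each end separately.
2. Remove free dye, because it can mask small peptides.
3. Run a Tris-Tricine gel, retain the front and scan before staining, because 2 kDa products are easily lost.
4. Count any product accumulating above no-cofactor and no-enzyme controls, because the smallest may be the only evidence of activation.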